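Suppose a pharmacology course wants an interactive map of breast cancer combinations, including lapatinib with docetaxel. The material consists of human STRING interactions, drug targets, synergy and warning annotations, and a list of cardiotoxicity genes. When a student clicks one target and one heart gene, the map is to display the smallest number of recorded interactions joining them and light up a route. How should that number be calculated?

Start from how the map is made. STRING scores the evidence that two proteins are associated, and choosing a threshold turns each score into an edge that is either present or absent. A route is a chain of these edges.

Give the clicked target distance zero. Its neighbours have distance one. Any other protein must be reached through one of its own neighbours, so

d(v) = 1 + the minimum of d(u) over all neighbours u of v.

Visiting proteins layer by layer solves this equation. When the heart gene first appears, all shorter routes have been exhausted, so its layer number is the minimum. This is breadth-first search.

Trouble arises when such distances are pooled over a drug pair and read as a sign of risk. For kinase inhibitor and taxane combinations, synergistic pairs lacking warnings usually come out closer to both toxicity and disease genes than antagonistic pairs bearing them, and propagation with enrichment distinguishes the groups' signals instead. The course map asks only for the number of interactions between two proteins, which is d itself. Use breadth-first search, display d, and trace back through the layers to light the route.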